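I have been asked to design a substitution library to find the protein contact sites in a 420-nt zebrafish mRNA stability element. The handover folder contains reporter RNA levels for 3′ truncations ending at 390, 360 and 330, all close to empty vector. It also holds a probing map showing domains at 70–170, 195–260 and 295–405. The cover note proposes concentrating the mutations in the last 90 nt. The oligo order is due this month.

The library is only useful if it covers the core, and I don't yet know where that is. All three endpoints fall inside the last domain. Each leaves a fragment that might pair with upstream sequence and spoil an otherwise working element. If so, I would spend the budget mutating RNA that could simply be discarded.

So I need a few more truncations first. I'll end them at 290, 282 and 274 to clear that domain, at 190 to clear the next, and at 65 to clear all three. I'll score each as (construct − empty)/(full length − empty), with a threshold based on control scatter.

The shortest one that works reproducibly sets my provisional boundary, whatever the longer ones did. I can't predict recovery, since the evidence for it is thin and misfolding is only one explanation. If everything deeper stays dead, I'll keep the original 3′ end.

Then I'll map the 5′ side and combine the trims, in case the ends are redundant. Blocking the relevant decay pathway should raise the empty reporter while leaving the protected one unchanged. Only after that check will I order substitutions, tiled across the confirmed core.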